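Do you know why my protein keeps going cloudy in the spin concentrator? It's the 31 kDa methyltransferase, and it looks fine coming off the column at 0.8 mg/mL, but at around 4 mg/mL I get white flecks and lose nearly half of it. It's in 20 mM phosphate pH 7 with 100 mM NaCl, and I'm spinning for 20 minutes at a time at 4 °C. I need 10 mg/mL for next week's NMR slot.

My best bet is that it's overconcentrating at the membrane. During a 20 minute spin, the protein at the bottom can reach several times the average concentration and precipitate there. Spin for 3 to 5 minutes at a time at about 2,000 to 3,000 g, mixing gently with a pipette between spins. A rinsed 10 kDa cutoff unit is suitable.

The next suspect is the buffer, as 100 mM salt may be too little, especially if the pI is near 7. Try 200 to 250 mM NaCl, 50 mM each of arginine and glutamate, or a pH at least one unit from the pI, preferably lower for amide signals. Add 1 to 2 mM fresh DTT if it has free cysteines. Methyltransferases are also often steadier with SAH or SAM bound, so try about 1 mM SAH if your experiment allows it.

To tell these apart, concentrate about 0.5 mg per condition in small units, using short spins and including your current buffer. Spin out any flecks and measure the supernatant, using Bradford if SAH is present because it absorbs in the UV. If the current buffer now reaches 10 mg/mL, mixing was all it needed. If it still stalls at 4, take the best alternative and add those ingredients before concentrating the main batch. Leave the winner overnight at your NMR temperature to check that it stays clear.

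Ask the NMR manager before settling on high salt or additives. Salt costs sensitivity on a cryoprobe, though a 3 mm tube helps, and arginine and glutamate give strong signals unless deuterated or filtered out by isotope editing.

If nothing gets you there, stop just short of clouding. At 3 to 4 mg/mL you have roughly 100 to 130 µM, often enough for a longer HSQC or TROSY on labelled protein, though marginal for assignment experiments. A Shigemi tube needs only about 300 µL if material is short.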